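Transposon insertion sites often yield reads from only one end

When insertion sites are sequenced by PCR outward from a transposon's ends, the two ends of one insertion are often recovered very unequally, even with deep sequencing. In maize Mutator libraries made by high-cycle nested PCR, most sites favor one end more than tenfold, and about a quarter have reads from only one. Counts for different insertions also span a several-hundredfold range, far more than genotype explains. Requiring both junctions therefore discards about a quarter of sites, and requiring a typical heterozygote's abundance discards the weak ones. Watch for this whenever you filter transposon-anchored PCR data by either rule.

Counts for the same insertion are much steadier. With plants pooled by row and column, insertions detected in both pools usually agree within twofold, although tenfold differences occur. This does not tell you how often a real insertion drops out of one pool.

The likely explanation for the unevenness is that terminal-repeat variants and flanking sequences change amplification efficiency, and small differences compound over many cycles. Alternatively, an end could be lost through failed alignment.

Calling insertions from either end by their presence in both a row and a column is workable, though not known to be more accurate than stricter filtering. Use transposition-inactive plants, and take row and column tissue from leaves on opposite sides of each plant. Those leaves probably represent independent cell lineages, so a somatic insertion should reach only one pool.

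Convert both ends to one coordinate and sum their reads. For a nine-base target-site duplication, shift reverse-read starts eight bases left. Normalize by each pool's total reads. Call sites found in exactly one row and one column as germinal insertions in that family, without requiring both junctions, a typical abundance or twofold agreement. Treat sites found only in rows or only in columns as probably somatic. Sites in several rows and several columns need further genotyping to assign them to families.

To check the rule, count your row-and-column calls that are one-ended or weak. Test about 20 by locus-specific PCR, alongside a similar number of strong, two-ended calls. Use several siblings or progeny per call, since many insertions segregate.

Other transposons, species, library methods and actively transposing populations may behave differently. There, measure your own end bias and run the check before choosing a filter. Even a few active plants can probably flood their pools with somatic sites, so scrutinize calls where such pools intersect.

Keep one-ended and weak calls if they confirm about as often as strong ones. Otherwise, raise the minimum read count or require confirmation for that class.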